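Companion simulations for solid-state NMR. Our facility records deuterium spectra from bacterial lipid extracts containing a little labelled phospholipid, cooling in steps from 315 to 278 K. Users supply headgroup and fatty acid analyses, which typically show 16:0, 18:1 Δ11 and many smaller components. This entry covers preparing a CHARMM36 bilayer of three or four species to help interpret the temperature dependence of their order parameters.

Preserve the extract's saturated fraction and model its unsaturated chains as oleoyl, 18:1 Δ9. Simply copying the leading native lipids can exaggerate order in the cold.

1. Total every chain as saturated, unsaturated or cyclopropanated, because minor peaks add up.
2. Match those totals alongside the headgroups. For each class, divide its mole-weighted chain count by the mole-weighted count of all chains, allowing four per cardiolipin.
3. Include a lipid with two kinked tails when needed, because palmitoyl at every sn-1 position fixes saturation at 50%.
4. Substitute Δ9 for Δ11, and use cy17:0 cis-9,10 for cyclopropanes. Central kinks loosen packing, standing in for the chain variety you discarded.
5. Run a full-composition reference at several temperatures, with microsecond replicates at the lowest, because other groups' experience is mixed. Compare area, thickness and trans dihedral fraction in both value and slope. A cold-end departure from linearity warns of ordering.
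6. Keep the full composition for permeability, compressibility and protein-associated lipid sorting, since only structure is compensated. Avoid carrying the swap into Martini 3, where it overshoots the area.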